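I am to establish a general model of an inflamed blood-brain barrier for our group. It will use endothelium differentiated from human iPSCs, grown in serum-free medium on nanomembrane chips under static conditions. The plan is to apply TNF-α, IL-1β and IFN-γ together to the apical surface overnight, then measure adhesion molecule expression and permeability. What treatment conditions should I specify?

I should specify 10 pg/ml of each cytokine for activation and 25 for barrier breakdown, subject to a pilot. Even 10 makes some layers leak, and 25 disrupts most. By 50 to 100, cells are noticeably lost, so a stronger recipe from another endothelium could turn this into an injury model.

These figures rest on a single line. My pilot will therefore cover 0, 1, 10, 25, 50 and 100 pg/ml each, given apically with our medium and timing. Phase contrast comes first, and unusable chips get reported as damage.

A one-hour lucifer yellow assay follows, since appearance can't prove tightness. I'll use 1/Pe = 1/Ps − 1/Pm to separate endothelial permeability (Pe) from that of the total system (Ps) and a coated, cell-free chip (Pm). Tight means Pe no greater than 0.6 × 10⁻³ cm/min, provided resting controls manage that. ICAM-1 relative to same-run controls will confirm activation.

The protocol will tell users to decrease the dose for cell loss or unwanted leak, and to increase it only when a tight layer lacks the required response.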